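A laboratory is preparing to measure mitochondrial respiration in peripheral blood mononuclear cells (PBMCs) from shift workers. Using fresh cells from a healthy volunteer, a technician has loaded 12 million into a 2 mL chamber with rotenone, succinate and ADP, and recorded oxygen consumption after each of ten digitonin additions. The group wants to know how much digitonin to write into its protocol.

ADP enters only permeabilized cells, whereas FCCP enters all cells. Insufficient digitonin therefore lowers ADP-stimulated capacity (P) relative to uncoupled capacity (E). Excess depresses E first, then both. Since healthy PBMCs have nearly equal capacities, the right dose must give E/P near 1 with both rates high.

The titration cannot establish this: it is biphasic, and its peak overdoses PBMCs. Instead, run separate chambers at doses below that peak. Measure P with pyruvate, malate, ADP, glutamate and succinate, then titrate FCCP for E. Subtract the rate remaining after rotenone and antimycin A, and choose the dose meeting both conditions.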